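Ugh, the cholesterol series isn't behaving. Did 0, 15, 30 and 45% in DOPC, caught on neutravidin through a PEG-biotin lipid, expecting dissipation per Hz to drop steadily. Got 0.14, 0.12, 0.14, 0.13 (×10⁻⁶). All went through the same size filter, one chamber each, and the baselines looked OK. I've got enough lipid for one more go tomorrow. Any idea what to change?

My best bet is that the tethering is masking the cholesterol effect. Dissipation per Hz also reflects vesicle movement on the PEG, anchor number and crowding, and with one chamber each, 0.12 to 0.14 could just be scatter.

Tonight, plot ΔD/−Δf against −Δf for each existing trace, zeroed just before the vesicles enter and ignoring the noisy first few Hz. Compare at a shift all four reach. For tethered vesicles, the ratio typically keeps rising about 10% per halving of coverage, so extrapolating to zero is unreliable. If the matched ratios fall into order, crowding was probably the problem. Also run DLS, because cholesterol-rich vesicles often come out larger from the same filter, which raises the ratio and can cancel the stiffening. Re-extrude any that differ by more than about 10%.

Tomorrow, run just 0 and 45%, in two chambers each, using the same neutravidin preparation and biotin fraction. Load slowly, at around 0.02 mg/mL, with the same buffer inside and out, and again compare at the same frequency shift. If coverage and size explained nothing and you're making fresh films, switch to a short-linker biotin-cap lipid at about 2 mol%, so adhesion can flatten the softer vesicles.

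If the extremes still overlap, the assay probably can't resolve them. Cholesterol stiffens DOPC much less than it does saturated lipids, and some methods find hardly any change. Save a little of each sample for Laurdan or DPH, which will show whether the cholesterol went in and ordered the membrane.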